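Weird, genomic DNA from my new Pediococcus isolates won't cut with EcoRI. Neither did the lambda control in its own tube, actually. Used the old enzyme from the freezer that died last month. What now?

Your EcoRI has most likely died along with the freezer. Lambda failed in its own tube, so there's no reason yet to suspect the Pediococcus DNA.

Get a new or borrowed tube of enzyme and fresh buffer. Digest lambda alone, genomic DNA alone and the two mixed, using about 500 ng of each DNA and 10 units in 30 µL for an hour at 37 °C. Run them on a 0.8% gel beside uncut samples. Cut genomic DNA gives a long smear, and lambda gives six fragments, two of which run close together. Heating at 65 °C for five minutes and chilling before loading separates lambda's cohesive ends.

1. If everything cuts, discard the old enzyme and carry on.
2. If lambda cuts alone but not in the mixture, your prep contains an inhibitor. Clean it on a column or by ethanol precipitation.
3. If lambda cuts in the mixture but the genomic DNA stays intact, its EcoRI sites are probably methylated. Try another enzyme, such as HindIII.

Test the other enzymes from that freezer before anyone relies on them.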